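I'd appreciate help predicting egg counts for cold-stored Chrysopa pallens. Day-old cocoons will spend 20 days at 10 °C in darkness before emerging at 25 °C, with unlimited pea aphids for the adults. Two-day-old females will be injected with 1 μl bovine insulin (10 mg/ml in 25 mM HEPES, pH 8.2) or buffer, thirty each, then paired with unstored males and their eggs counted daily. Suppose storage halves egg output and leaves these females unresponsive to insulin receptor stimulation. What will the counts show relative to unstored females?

Let's start with what this treatment relies on. Bovine insulin is a mammalian hormone, and it works in insects because their insulin receptor and downstream pathway are conserved enough to respond, promoting yolk production and ovarian growth. We therefore need soluble hormone, an animal large enough to inject, and responsive tissue. The mildly alkaline HEPES formulation is a standard one, and a lacewing weighing a few tens of milligrams can take 1 μl. But we have supposed that storage removes responsiveness to receptor stimulation, so even a large dose has no hormonal route to more eggs.

Could the insulin help simply as food? We are injecting 10 μg of protein, which is roughly an egg's worth at best. A single large pea aphid contains on the order of a hundred micrograms or more, and these females can eat many each day. Restoring half their output would take material for tens to hundreds of eggs, so the injection is far too small to matter nutritionally.

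Could the wound or buffer restart the ovaries? We are adding only 25 nmol of HEPES, and a puncture mainly provokes repair and immune responses, which tend to cost eggs. Either would have to double output to mimic a full rescue, which is implausible. Both stored groups also receive the same wound and buffer, so these cannot create a difference between them. They could slightly depress both against uninjected females, so we should give the unstored reference females a buffer injection too.

We should expect both the insulin and buffer groups to lay about half as many eggs as unstored females, with no meaningful difference between them. For every 100 eggs from unstored females over the same period, we would count roughly 50 in each stored group. Insulin will not rescue the loss.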